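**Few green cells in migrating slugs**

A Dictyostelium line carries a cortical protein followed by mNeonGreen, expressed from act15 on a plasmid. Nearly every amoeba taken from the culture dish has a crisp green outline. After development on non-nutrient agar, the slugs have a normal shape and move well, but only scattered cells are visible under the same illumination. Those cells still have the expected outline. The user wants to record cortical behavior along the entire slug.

The usual response is to blame the promoter and replace it, but that leaves the likeliest cause untouched. When mNeonGreen ends the protein, its free C-terminus is associated with losing most of the fluorescence by the slug stage. Degradation is suspected but unproven. Achilles can stay bright under the same promoter, so change the protein design first.

1. Establish which end of the cortical protein accepts a tag.
2. If the N-terminus does, clone mNeonGreen, a linker, the partner and then the stop codon. If the tag must remain last, substitute Achilles, using 488 nm excitation and a GFP emission filter.
3. For an untested partner, prepare both mNeonGreen orientations and an Achilles fusion. Match their vector, promoter and microscope settings.
4. Develop each line without unlabeled cells and view whole slugs. Rare survivors from a failing construct can otherwise pass for deliberate sparse labeling.
5. Measure growing cells and the anterior and posterior of about ten slugs per line, subtracting background.
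6. Calculate retention as median slug intensity divided by median growing-cell intensity. A value far below the Achilles control implicates the fluorophore or its placement.
7. Look for aggregates, and verify the cortical pattern with an independent marker.
8. If a bright construct remains patchy, consider coaA, which expresses more evenly in slugs than act15.
9. If adding colors, favor mScarlet-I over mCherry and mTurquoise2 over mTagBFP2. Both mCherry and mTagBFP2 fusions can aggregate in slugs, and mTagBFP2 can shift a probe's distribution.

The evidence for this diagnosis is narrow, and results from different laboratories are mixed. Rescue by reversal is established only for Lifeact, so let steps 3 to 7 decide whether it works for your protein and strain.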